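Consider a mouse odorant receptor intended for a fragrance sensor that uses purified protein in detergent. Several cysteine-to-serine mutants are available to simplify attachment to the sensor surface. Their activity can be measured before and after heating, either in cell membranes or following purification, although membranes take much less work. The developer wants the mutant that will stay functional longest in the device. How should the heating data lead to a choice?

Start with what a reading contains. Within an assay's linear range, background-corrected activity is A(t) = N × a × f(t), where N is the initial amount of active receptor, a is the signal per receptor, and f(t) is the fraction surviving a heating time t. Since f(0) = 1, dividing by the unheated reading gives f(t) = A(t)/A(0).

This division removes the amount of protein, but it leaves the influence of the surroundings during heating. Each mutant therefore has two separate standings:

D(membrane) = f(mutant in membranes) − f(wild type in membranes)

D(detergent) = f(mutant in detergent) − f(wild type in detergent)

Shortlisting in membranes assumes that these put the mutants in the same order, and nothing in the algebra requires it. Human CB2, made in mammalian cells and purified in Façade-TEG with cholesteryl hemisuccinate, breaks the assumption. With serine replacing its palmitoylated tail cysteine, D is near zero in membranes and strongly negative in detergent. With serine at a nearby cysteine, D is clearly negative in membranes and close to zero in detergent. How often other receptors behave this way is not established, but the sensor depends on D(detergent) in any case, so that is the quantity to measure.

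One serviceable procedure follows from this.

1. Purify wild type and each candidate into the sensor's detergent, including the poor performers in membranes.
2. Measure A(0) from an unheated portion of each.
3. Heat the samples identically, under conditions suited to this receptor, and place timed aliquots on ice.
4. Assay them, calculate f(t), and rank by D(detergent).
5. If a mutant was already favored from membranes, obtain both D values with the same cell batch, ligand, heating protocol and assay. Ask whether they differ beyond replicate scatter. A match speaks for that mutant only.

Accept the cost of one purification per candidate, and build the sensor with the mutant that has the highest D(detergent).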